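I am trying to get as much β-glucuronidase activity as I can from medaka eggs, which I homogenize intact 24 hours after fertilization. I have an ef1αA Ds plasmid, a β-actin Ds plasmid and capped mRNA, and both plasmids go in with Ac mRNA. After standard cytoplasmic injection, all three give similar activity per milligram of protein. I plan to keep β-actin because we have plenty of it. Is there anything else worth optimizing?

What stands out is that you homogenize intact eggs, yet have compared constructs only in the cytoplasm. That site is customary because it gets material into the embryo, but your assay also counts enzyme made elsewhere in the egg.

Keep the ef1αA plasmid and put it in the yolk. You can expect three to four times your present activity. β-actin tends to slip a little there and mRNA improves only slightly, so two promoters that look equal now may end up about fivefold apart. Strong ef1αA expression in the yolk syncytial layer is a possible but unproven explanation.

Make the injection solution with 10 ng/µL ef1αA Ds plasmid and 100 ng/µL Ac transposase mRNA. Going down to 1 ng/µL plasmid sacrifices expression, and going up to 20 ng/µL only raises mortality. If your enzyme accepts a luciferase-EGFP fusion, use one to identify expressing eggs.

Place one-cell eggs in wells without turning the cell toward the needle, advance the tip into the yolk, and expel 2–4 nL. Where you would have injected 100 eggs, inject 125. Survival will be nearer two thirds than four fifths, which still leaves about triple the yield per egg injected.

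Incubate at 28°C and keep your one-day harvest, as waiting loses activity. With the fusion, green yolk is the sign of success and should appear in almost every survivor. Homogenize those eggs with their yolk, initially at 40 per 50 µL of buffer, then spin and measure the supernatant against uninjected eggs.

Evidence across proteins and strains is thin, so run your three constructs at both sites before retiring any. Choose on lysate activity, since fluorescence frequency barely distinguishes them. If eggs are scarce, multiply activity per positive egg by the surviving and positive fractions. Return to the cytoplasm if you later need embryonic expression or a transgenic line.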